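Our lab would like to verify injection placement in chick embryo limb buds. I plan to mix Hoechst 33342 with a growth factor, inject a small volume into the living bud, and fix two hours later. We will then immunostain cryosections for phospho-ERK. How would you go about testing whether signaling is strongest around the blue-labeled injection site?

I would photograph each section before wetting it. In fixed tumor cryosections, Hoechst given during life spreads to every nucleus upon hydration. The same behavior isn't established in chick limb, but if it occurs, imaging only the finished slide would lose your injection site.

Cut serial sections through the bud and record the blue patch and limb profile without buffer or mountant. Immunostain, then overlay the pictures using the profile alone, since lining up on phospho-ERK would build in the result. Take the dry patch's center as the site. The overlay's accuracy is unproven, so avoid interpreting tiny offsets.

On one spare section, compare pictures taken dry, wet and fully processed, at matching settings and without nuclear counterstain. Leave an adjacent section dry as a reference. A patch that spreads or dims only in the wetted section shows an effect of wetting, though not its cause. If no patch appears dry, review the injection and processing. A patch that lasts throughout permits combined imaging without DAPI. Until you have seen that, collect dry images for every embryo.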